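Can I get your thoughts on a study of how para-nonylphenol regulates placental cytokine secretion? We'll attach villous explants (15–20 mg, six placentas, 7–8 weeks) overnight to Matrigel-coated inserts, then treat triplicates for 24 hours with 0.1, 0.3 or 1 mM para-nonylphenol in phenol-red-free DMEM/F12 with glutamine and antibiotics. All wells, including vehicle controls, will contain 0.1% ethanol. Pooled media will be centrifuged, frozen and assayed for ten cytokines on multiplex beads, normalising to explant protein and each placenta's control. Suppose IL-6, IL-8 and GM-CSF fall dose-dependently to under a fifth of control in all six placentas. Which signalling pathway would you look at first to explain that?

I wouldn't pursue a pathway yet, because the likeliest explanation is dying tissue. Nonylphenol is a lipophilic membrane disruptor that typically kills cultured cells at tens of micromolar. You would be using 100–1,000 µM, above its water solubility, for 24 hours without serum to bind it. IL-6, IL-8 and GM-CSF all require ongoing synthesis, so toxicity would lower them together, dose-dependently, in every placenta. Protein normalisation won't correct this, since dead explants still contain protein.

Check ATP content, LDH release and histology, then repeat from nanomolar to low micromolar concentrations. If suppression persists in viable explants, look first at NF-κB, which drives all three cytokines.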